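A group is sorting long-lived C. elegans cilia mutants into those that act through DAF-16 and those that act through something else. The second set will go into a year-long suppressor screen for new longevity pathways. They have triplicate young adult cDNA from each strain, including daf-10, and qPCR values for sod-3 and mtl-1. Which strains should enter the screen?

Each transcript reports only one part of DAF-16's output. In daf-10 young adults, DAF-16-repressed genes fall while sod-3 and mtl-1 stay flat, yet longevity largely requires daf-16. Sorting on those two would therefore send a known pathway into the screen.

Add dod-24, dod-17 and C32H11.4, and average −ΔΔCt separately for repressed and induced targets. Because other regulators also control these genes, test whether any fall shrinks in a daf-16 null background. The evidence comes mainly from one allele, so revalidate for each strain. Admit strains whose lifespan extension survives removing daf-16.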